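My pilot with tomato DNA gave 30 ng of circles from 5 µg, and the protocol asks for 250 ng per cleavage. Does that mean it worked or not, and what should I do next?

It most likely worked. Assuming this is standard CIRCLE-seq with sonication, the 250 ng normally comes from about 25 µg of starting DNA, a yield of around 1%. You recovered 0.6%, which is a little low but reasonable for a small first attempt with plant DNA. If you have plenty of leaf, simply scale up.

1. Confirm that the 30 ng was measured by Qubit or a similar dye assay after the Plasmid-Safe digest and cleanup. NanoDrop readings aren't reliable at that level.
2. Budget 45 to 50 µg per cleavage, since your present yield gives 250 ng from about 42 µg. One guide in duplicate plus a no-Cas9 control comes to roughly 150 µg, and further guides can share that control.
3. Extract from young leaves using CTAB with PVP, and treat with RNase. Polysaccharides and phenolics inhibit the enzymes, while RNA inflates absorbance readings, so aim for a 260/230 near 2 and measure the input by Qubit too.
4. Run one full 25 µg prep before committing the rest, checking that it shears to about 300 bp. Keep the circularization at about 5 ng/µl, because higher concentrations favor fragments joining each other.
5. If that gives around 150 ng or more, run the remaining preps in parallel and pool the circles. If it gives much less, measure after each cleanup to find the loss. Check bead recovery first, then end repair and adapter ligation, then the USER, PNK and circularization reagents.

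If DNA is hard to come by, first repeat the 5 µg pilot with enzymatic fragmentation to 300 bp (KAPA HyperPlus, for example, with EDTA-free DNA). It can give several times more circles than sonication, possibly because the ends ligate better. The gain is uncertain with plant DNA, so rebudget from the yield you get. You can also try 75 to 100 ng per cleavage at the usual Cas9 concentration. The tomato genome is under a third the size of the human one, so that supplies about as many genome copies as 250 ng of human circles, though you may need one or two extra PCR cycles.

Meanwhile, use the pilot circles for a rehearsal with a guide you know cuts. A pileup of reads at the target in a shallow run would confirm the whole workflow.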